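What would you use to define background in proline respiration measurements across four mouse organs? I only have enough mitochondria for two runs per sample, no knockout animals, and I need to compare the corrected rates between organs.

I'd use each run's own rate with ADP just before adding proline, since endogenous respiration differs between organs. Run this in duplicate:

1. Add mitochondria and 2 mM ADP, and wait for a low, stable baseline. Omit malate, which raises background unevenly.
2. Add 10 mM proline and subtract the baseline from the plateau.
3. Titrate in the PRODH inhibitor L-THFA to about 10 mM to check specificity in each organ. It competes with proline, so incomplete inhibition makes it a poor blank. THFA works in both liver and kidney, but avoid substituting S-5-oxo-2-tetrahydrofurancarboxylic acid, which can inhibit liver respiration yet spare kidney, making real PRODH activity look like background.
4. Add 10 mM succinate with 0.5 µM rotenone to confirm that weak responders are functional.

If baselines keep drifting, make the second run a time-matched, no-proline blank. Compare corrected rates per milligram and per unit of citrate synthase, since purity varies by organ, and report the baselines too.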